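A zoologist would reasonably suppose that a spider stored for years in 95% ethanol at room temperature contains no useful RNA. Such specimens can nevertheless supply thousands of coding sequences. Dehydration probably slows degradation, and sequences can be assembled from overlapping pieces. More generally, a measurement may require only a small, resistant part of a sample, so workarounds based on presumed destruction can be unnecessary.

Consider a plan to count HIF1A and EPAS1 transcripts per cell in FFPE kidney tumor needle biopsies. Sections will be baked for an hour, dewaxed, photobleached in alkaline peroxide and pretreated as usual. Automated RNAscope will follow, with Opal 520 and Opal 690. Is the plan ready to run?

It contains just such a workaround, since bleaching comes first to spare the probe assemblies. Like the spider's RNA, these are more usable after ill treatment than one would guess. What the analogy cannot supply is the observation, so far only qualitative, that early bleaching itself impairs staining, probably through alkaline degradation of the target. The plan would spend scarce biopsies on undercounts.

The bleach should follow AMP3 and precede the first HRP reagent and fluorophore. Slides spend 30 minutes on a white lightbox in freshly mixed 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, and are rinsed thoroughly in water and wash buffer to protect HRP. Before the biopsies are committed, spare sections with and without bleach should show that background drops while POLR2A control counts hold.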